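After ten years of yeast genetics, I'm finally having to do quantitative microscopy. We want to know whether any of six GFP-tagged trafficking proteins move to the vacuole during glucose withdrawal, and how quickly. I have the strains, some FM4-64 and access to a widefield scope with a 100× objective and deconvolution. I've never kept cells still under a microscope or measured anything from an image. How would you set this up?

I'd film live cells stuck to glass-bottom dishes with concanavalin A. Coat #1.5 glass with 1 to 2 mg/mL for 10 minutes, then rinse. Grow cells to mid-log phase, label with about 20 µM FM4-64 in YPD for 20 minutes, wash, and chase for 60 to 90 minutes in synthetic complete medium, which fluoresces less. Add extra adenine for ade2 strains. Let cells settle for 10 minutes and rinse off the loose ones.

Take baseline images, then wash three times with warm glucose-free medium, since residual glucose blunts the response. Screen at 0, 5, 15, 30 and 60 minutes, ideally at 30°C, collecting stacks at 0.3 µm spacing with dim light and 100 to 200 ms exposures. Then film responders every minute or two. Include a glucose-containing mock wash, plus single-color controls for bleed-through.

Deconvolve everything identically. In Fiji, subtract background, outline each cell and its vacuole in the middle plane, and divide mean GFP on the FM4-64 ring by cytoplasmic GFP. Measure the lumen separately, since signal there suggests degradation. Plot the ratio over time for about 50 cells from each of three cultures and read off the half-time. If a protein forms dots beside the vacuole, this ratio counts them as cytoplasm and can stay flat or even fall. In that case, measure their distances to the ring over time and compare with dots placed randomly in the same cytoplasm.

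Starvation acidifies the cytosol, dimming GFP, and vacuoles tend to fuse, so trust ratios over raw brightness. If recruitment outruns your washes, switch to a flow chamber.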